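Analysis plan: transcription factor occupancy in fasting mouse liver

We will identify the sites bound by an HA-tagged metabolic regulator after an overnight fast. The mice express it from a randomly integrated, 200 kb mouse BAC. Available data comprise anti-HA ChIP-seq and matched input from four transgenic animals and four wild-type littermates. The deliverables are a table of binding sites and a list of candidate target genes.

Standard processing would accept whatever passes input correction and the littermate comparison, yet both can miss spurious peaks throughout the BAC's locus of origin. Only transgenic animals contribute additional DNA there, and subtraction preserves the resulting scaling of background. We will therefore proceed as follows.

We will delimit the clone from its records or from the coverage plateau in transgenic versus wild-type input. Genotypes will be compared by ChIP/input ratios. These should cancel copy number, but because that remedy is unverified, we will still count calls within the clone. The count will be judged against equal-length flanks and against N × L/G, for N total peaks, clone length L and mappable genome size G.

By default, all calls in the interval will be quarantined, even those present in all four mice. Motif discovery will use the remainder. Release will require independent evidence, normally a strong match near a distinct summit, with matches rare in random local windows of the same size.

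Gene assignment will follow filtering. We will report the interval, released peaks and unresolved peaks, which may include real sites.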